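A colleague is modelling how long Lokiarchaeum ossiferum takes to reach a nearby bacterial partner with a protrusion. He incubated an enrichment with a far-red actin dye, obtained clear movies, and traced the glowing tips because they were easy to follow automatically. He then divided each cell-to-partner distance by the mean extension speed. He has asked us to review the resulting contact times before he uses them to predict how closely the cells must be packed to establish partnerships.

Every speed in this model comes from a cell containing an actin-binding dye. He should check the vial, but clear labelling suggests original FastAct, since SiR-actin and FastAct_X scarcely stain Lokiarchaeum, however well they serve in eukaryotes. FastAct reduces protrusion growth to something like half its normal rate. As contact time equals distance divided by speed, his times could be about double the native values, and he would overestimate how tightly cells must be packed.

Simply halving the times is unsafe, because that factor rests on little evidence. He should divide one culture between two anaerobic, uncoated chambers, giving one original FastAct at 1:1,000 and leaving the other untreated. After at least three hours, he should film both at the same temperature, using phase contrast for the untreated cells. He can then register each movie on the cell body and obtain extension speeds from kymographs.

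Only the untreated speeds belong in the contact model. The fluorescent movies remain useful for showing that the protrusions contain actin, and the ratio of the two speeds documents the dye's effect.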